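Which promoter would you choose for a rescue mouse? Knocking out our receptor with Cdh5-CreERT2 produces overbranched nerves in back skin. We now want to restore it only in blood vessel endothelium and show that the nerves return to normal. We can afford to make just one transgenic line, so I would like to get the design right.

Postpone the transgenic until a more selective deletion tells you which cells need rescuing. Skin perineurial cells express Cdh5, so your knockout may also remove the receptor from nerve sheaths, which can itself change branching. A vascular rescue would leave that defect untouched. Check whether reporter-sorted perineurial cells express and lose the receptor. If they do, delete it with Krt19-CreERT and score labeled nerves, remembering that sparse recombination can hide an effect. Commit to a vascular promoter once an endothelial driver verified to leave perineurium intact reproduces the overbranching.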